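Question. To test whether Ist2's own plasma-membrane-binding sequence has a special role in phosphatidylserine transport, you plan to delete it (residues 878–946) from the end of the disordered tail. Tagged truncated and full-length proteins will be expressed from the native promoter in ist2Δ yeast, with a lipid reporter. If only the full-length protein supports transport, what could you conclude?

Model answer. Masking by endogenous Ist2 is excluded by the null background. The weakness is that a single deletion carries the argument. Structures serve several purposes, so removing one can exaggerate the purpose under study. Similarly, replacing a bacterial kinase's tail tyrosines blocks phosphorylation but probably also separates subunits, which can reverse the interpretation.

Here a general collapse could pass for a sequence-specific requirement. Ist2[1–877] can mislocalize and apparently aggregate, and substitute anchoring rescues it, so its tail may just need securing at both ends. I could conclude only that the truncation fails.

Because laboratories disagree, I would image both proteins with an ER marker. I would then add a prenylation anchor to the truncation. Restored transport would show that the native sequence is replaceable. Testing Osh6 transport away from contacts needs another design, such as an untested graft of its binding region, 704–761, onto an ER resident.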